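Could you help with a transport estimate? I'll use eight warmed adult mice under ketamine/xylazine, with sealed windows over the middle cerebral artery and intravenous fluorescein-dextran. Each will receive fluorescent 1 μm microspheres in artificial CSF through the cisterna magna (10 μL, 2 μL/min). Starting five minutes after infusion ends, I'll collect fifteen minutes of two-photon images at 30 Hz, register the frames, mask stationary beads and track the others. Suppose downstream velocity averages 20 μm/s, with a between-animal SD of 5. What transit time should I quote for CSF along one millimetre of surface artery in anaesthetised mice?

Particle tracking measures fluid velocity provided that the beads follow the flow. A 1 μm polystyrene sphere has negligible inertia, settles at only about 0.03 μm/s and diffuses roughly 10 μm in a minute, compared with more than a millimetre of directed travel at your speed. The spaces beside surface arteries are tens of micrometres wide, so the beads move freely, and masking removes those stuck to the walls. At 30 Hz, they advance less than a micrometre per frame on average and are easy to follow. Sealed windows preserve the pressure conditions that the flow depends on.

Could the infusion itself be driving the motion? Ten microlitres is a sizeable addition to a mouse's roughly 40 μL of CSF, and that rate raises intracranial pressure by a few mmHg. However, the pressure relaxes over a few minutes once the pump stops, and you are recording from five to twenty minutes afterwards. To dominate your average, the disturbance would have to persist through most of that period. A small, fading contribution at the start would not change the estimate materially.

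The transit time is therefore 1,000 μm divided by 20 μm/s, or 50 seconds. With eight mice, the standard error of the velocity is 1.8 μm/s, giving a 95% confidence interval of about 15.8 to 24.2 μm/s. Inverting those limits gives 41 to 63 seconds. Individual animals vary more widely, with one SD either side of the mean velocity corresponding to 40 to 67 seconds.

I would quote about 50 seconds per millimetre (95% CI roughly 41 to 63 seconds, eight mice), calculated from mean downstream velocity beside the middle cerebral artery under ketamine/xylazine.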